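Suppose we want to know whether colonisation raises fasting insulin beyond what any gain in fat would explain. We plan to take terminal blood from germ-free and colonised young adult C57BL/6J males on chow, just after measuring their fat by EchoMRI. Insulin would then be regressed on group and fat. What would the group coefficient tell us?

Start with a simple model, where G is 1 for colonised mice and 0 otherwise:

insulin = a + bG + cF.

We want b, but observe scanned fat S in place of true fat F. In germ-free mice, S falls by between a twentieth and a half after death and caecum removal. Assume this is because a variable fraction k of caecal mass C reads as fat. That step is likely but unproven, since death and dissection could also alter readings. Then S = F + kC, and

insulin = a + bG + cS − ckC.

Because C is about 3 g in germ-free mice and 0.5 g in conventional ones, the omitted last term tracks group and leaks into b. With k unknown for each mouse, weighing the caecum cannot remove it.

We therefore want a fat measure without C. Have one worker remove the caecum, and another, blinded, weigh interscapular brown, inguinal white and visceral white fat within fixed boundaries. Their sum, D, is a partial but workable index of adiposity. Regress insulin on G and D, and report the group difference at equal depot mass.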